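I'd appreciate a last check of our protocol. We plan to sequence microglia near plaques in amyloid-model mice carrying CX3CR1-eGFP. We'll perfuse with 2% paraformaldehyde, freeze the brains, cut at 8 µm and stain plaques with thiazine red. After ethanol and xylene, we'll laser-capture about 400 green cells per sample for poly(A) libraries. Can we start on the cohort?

Your plan buys insurance against losing a signal before establishing that it would be lost. That is often a poor bargain, because an abundant label can stay detectable after treatment that ruins much else. People expect formaldehyde to spoil the live and dead stains in tuberculosis bacteria, for example, yet healthy cultures stained beforehand still read almost entirely live.

For you, the feared treatment is dehydration and the insurance is paraformaldehyde. Even moderate fixation lowers RNA yield and quality, and with only 400 cells you could miss scarce transcripts that distinguish microglia near plaques.

Change the collection first. Soluble eGFP this bright remains recognisable after ethanol and xylene in unfixed brain, provided that the brain is preserved with sucrose. Merely dropping the fixative and freezing fresh usually gives weak fluorescence.

Perfuse with 20 ml of PBS followed by 20 ml of 20% sucrose in PBS. Leave the brain overnight in cold 30% sucrose, then freeze it in isopentane at −40 °C. You can keep the plaque stain, at 0.165% in 75% ethanol for one minute. Before committing the cohort, inspect a completely dried slide and measure the RNA integrity number in the tissue left after capture. You should see cells and be able to exceed 8.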